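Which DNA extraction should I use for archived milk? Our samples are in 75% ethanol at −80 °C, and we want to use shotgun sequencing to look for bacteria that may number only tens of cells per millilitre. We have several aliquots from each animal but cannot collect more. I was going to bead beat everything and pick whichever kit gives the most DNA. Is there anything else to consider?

Nearly all the DNA in milk belongs to the animal, so even an excellent total extraction typically returns more than 95% host reads and may miss your bacteria. What you need to maximise is their share.

Begin with selective host lysis and nuclease digestion, using HostZERO. You might expect ethanol to leave bacterial DNA exposed to the nuclease, but enough can survive for detection at the levels you describe.

Spin 4 mL of the mixed suspension at 16,000 × g, draw off all the liquid, and take up the pellet in 200 µL of PBS. Finish depletion before bead beating. A small yield is normal.

Support for this covers only one species and one kit, and some loss is possible. Compare depleted and untreated halves first, including unspiked milk and milk spiked before adding ethanol. Continue if target reads per million increase and clearly beat background.

Run blanks for every kit, because extra Pseudomonadaceae may come from reagents. Save untreated material if resistance genes matter, and skip depletion if you are after free DNA.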